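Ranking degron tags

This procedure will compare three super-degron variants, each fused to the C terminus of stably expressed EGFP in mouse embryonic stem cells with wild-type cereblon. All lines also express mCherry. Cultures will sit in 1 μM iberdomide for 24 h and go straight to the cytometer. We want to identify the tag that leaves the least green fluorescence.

1. Check whether the schedule requires EGFP to return. After 0.1 or 1 μM iberdomide is washed out, tagged EGFP rebounds at 3 h and sinks again at 6 h, which is why recovery experiments call for about 10 nM. Here the drug stays on until harvest, so that problem does not arise.

2. Seed the lines at equal density and give each 1 μM iberdomide or matched vehicle in replicate wells. This concentration suits deep depletion, and the usual super-degron leaves about 5–10% of the signal.

3. Include nonfluorescent parental cells, because background matters when the remaining signal is faint.

4. At 24 h, record EGFP and mCherry in live single cells. Inspect each channel before taking a ratio, so that a shift in the reference is not credited to the tag.

5. Subtract background and divide each treated EGFP/mCherry ratio by that line's vehicle ratio. This corrects for differences in starting expression.

6. Keep the dose at 1 μM for all repeats, and select the tag with the lowest reproducible remaining fraction.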